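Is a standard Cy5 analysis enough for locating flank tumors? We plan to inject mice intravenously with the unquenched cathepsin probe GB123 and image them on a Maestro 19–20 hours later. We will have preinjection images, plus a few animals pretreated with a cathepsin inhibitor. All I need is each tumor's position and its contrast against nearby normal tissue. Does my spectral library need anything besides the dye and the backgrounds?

Most people would start with one dye spectrum plus tissue and stage backgrounds, and that is right for your experiment.

The time to consider more is when a quenched probe such as GB119 is applied topically and left unwashed. Intact and activated probe then share the field, and activated GB119 on mouse tumor is spectrally shifted from intact probe in a tube or on skin. The shift is unexplained and hangs on a solitary, unquantified example. In that setting you record both references, measure the activated component with an inhibitor control, and go back to one spectrum if the addition makes little difference.

Your GB123 has no quencher, so there are no quenched and activated forms to separate. It fluoresces whether bound or free, and contrast develops as unbound probe clears overnight.

Take the tissue spectrum from your preinjection images, keep acquisition settings matched, and subtract baseline from the tumor and normal regions before comparing them. Use the pretreated mice to check that retention depends on cathepsins. Go ahead with a single Cy5 component.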